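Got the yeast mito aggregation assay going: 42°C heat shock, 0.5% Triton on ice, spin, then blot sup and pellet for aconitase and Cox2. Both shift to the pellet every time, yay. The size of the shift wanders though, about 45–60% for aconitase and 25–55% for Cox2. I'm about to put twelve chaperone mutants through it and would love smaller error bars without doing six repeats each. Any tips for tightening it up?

I'd work on the detergent step first. Cox2 is a membrane protein and wanders twice as much as soluble aconitase, which suggests that variable extraction is adding to its pellet signal.

1. Fix the ratio of detergent to protein. Try 50 µg of mitochondria in 100 µl, resuspend completely before adding Triton from a 10% stock, and keep the mixing and time on ice identical.
2. Run one pilot comparing 0.5% Triton, 1% Triton and 1% dodecyl maltoside, with and without heat. Either detergent can leave easily dispersed membrane protein in the pellet, so check whether that applies here by sonicating half of each lysate before the spin, starting with eight 5-second pulses on ice. Pick the mildest detergent condition that consistently dissolves unheated Cox2, and keep sonication if it tightens replicates. If the Cox2 heat shift disappears with sonication or maltoside while aconitase still pellets, it may reflect extractability or loose aggregates, so make aconitase your main readout.
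3. Standardize the heat shock with equal volumes in thin-walled tubes in a PCR block or water bath, then go straight onto ice. Choose a duration that pellets about 30 to 40% of wild-type aconitase, leaving room for mutants to be worse.
4. Spin identically, for example at 20,000 × g for 15 minutes at 4°C, with hinges outward so you can avoid the pellet. Dissolve pellets thoroughly in SDS buffer at 37 to 45°C, since boiling can aggregate Cox2.
5. Load equal equivalents of total, supernatant and pellet side by side, and image within the linear range. Calculate pellet divided by supernatant plus pellet, and rerun samples whose recovery falls outside roughly 80 to 120%.
6. Harvest cultures at the same density in the same medium, and freeze mitochondria in single-use aliquots.

To find where the noise enters, take one prep through in triplicate and load one sample three times. If both are tight, the variation is between preps or days.

For the screen, do three independent preps per mutant, each with an unheated control and a wild type processed alongside. Compare each mutant with its same-day wild type, and save extra repeats for the hits.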